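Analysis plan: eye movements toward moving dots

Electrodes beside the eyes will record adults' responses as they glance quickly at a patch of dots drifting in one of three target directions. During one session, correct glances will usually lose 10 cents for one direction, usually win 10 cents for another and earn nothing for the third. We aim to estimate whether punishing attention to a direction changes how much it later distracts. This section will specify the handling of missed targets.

Misses will draw negative feedback but no charge, since making them costlier than correct glances would reward attending. We will always present the direction with the fewest correct responses and use the trained neutral direction as baseline.

With such feedback and stakes, single-session speeded color search sustains about two-thirds accuracy on losing targets. Glances at motion could behave differently, so we will pilot the full training, plot accuracy and timeouts by direction, block and person, and ask which direction lost money. Data collection will begin once responding holds and behavior or answers demonstrate learning.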